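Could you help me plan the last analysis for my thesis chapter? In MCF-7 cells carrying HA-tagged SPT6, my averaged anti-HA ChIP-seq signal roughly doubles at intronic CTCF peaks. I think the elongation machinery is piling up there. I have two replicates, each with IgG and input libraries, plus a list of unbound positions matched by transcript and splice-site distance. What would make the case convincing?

Most people would first correct mappability and show flat IgG and unbound profiles. Those checks can all pass while input itself doubles or triples at CTCF peaks.

Instead, profile your matched input over both lists. Compare ChIP reads per input read between them, using Fisher's exact test on each bin's four counts. Similar ratios mean no detectable enrichment.

If CTCF sites score higher, make sure an input dip isn't responsible. Then repeat anti-HA ChIP in untagged cells and require the enrichment to vanish, since busy genes and active promoters can outstrip input without true occupancy.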